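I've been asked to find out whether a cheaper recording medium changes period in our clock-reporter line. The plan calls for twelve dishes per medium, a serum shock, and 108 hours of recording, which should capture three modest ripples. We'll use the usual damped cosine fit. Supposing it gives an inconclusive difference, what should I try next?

I could add dishes, or switch to troughs and see whether the p-value improves. Either way, I would end up trusting one procedure on its own internal consistency, and whatever that procedure contributes would be repeated in every measurement. It reminds me of sizing long DNA repeats: reinjecting one PCR product can't show that its peaks would move in a new reaction, possibly because few templates amplify.

More dishes under one estimator would be my reinjections. With only three ripples, a misshapen last cycle could tilt the answer either way, and I might reject a perfectly good medium.

Weak traces can support both significant lengthening and significant shortening, depending on the estimator. So my next move will be to reanalyse hours 24 to 96 by peaks, troughs, rising mean-crossings and falling mean-crossings, beside the cosine fit on that window. Each gets its own permutation test, with Bonferroni correction. If the signs agree, I'll state the direction and range even if some miss significance. A lone effect is tentative. Opposing significant effects mean that I write “unresolved” and try a second reporter.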